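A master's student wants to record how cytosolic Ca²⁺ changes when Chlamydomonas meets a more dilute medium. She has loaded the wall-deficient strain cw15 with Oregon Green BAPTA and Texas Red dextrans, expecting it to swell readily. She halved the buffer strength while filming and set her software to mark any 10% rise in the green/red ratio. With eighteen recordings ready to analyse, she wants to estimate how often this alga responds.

**Is cw15 the most sensitive choice?**

No. Wall-deficient cells can respond strongly to salt yet stay silent on dilution. The evidence is limited and the cause unproven, so she should run walled cells alongside.

**Is half-strength buffer enough?**

No. She should switch rapidly to deionized water containing 50 µM CaCl₂, which should make half or more of walled cells spike.

**What should count as a spike?**

She should count ratios exceeding 1.03 times baseline for at least two consecutive frames, checking unstimulated traces for false positives. Spikes average about 6%, so her cutoff misses most.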